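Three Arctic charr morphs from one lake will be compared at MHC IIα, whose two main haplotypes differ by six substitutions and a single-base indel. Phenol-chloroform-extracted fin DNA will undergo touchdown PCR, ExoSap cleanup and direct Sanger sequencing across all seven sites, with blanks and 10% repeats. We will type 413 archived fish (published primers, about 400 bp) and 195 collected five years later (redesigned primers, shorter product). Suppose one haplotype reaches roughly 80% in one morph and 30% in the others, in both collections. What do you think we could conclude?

Direct Sanger sequencing reads both alleles together, so heterozygotes show double peaks and, beyond the indel, a predictable one-base offset that is readily interpreted with two known haplotypes. One primer pair could conceivably favour a haplotype, but that would change calls only if the other allele became undetectable, and substantial dropout with one pair would make the collections disagree. Here they agree, and within each collection all morphs share the same primers. Primer bias is therefore no credible explanation for a 50-point gap.

We can conclude that one morph is strongly differentiated from the other two at MHC IIα, and that the difference is reproducible and stable across five years.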